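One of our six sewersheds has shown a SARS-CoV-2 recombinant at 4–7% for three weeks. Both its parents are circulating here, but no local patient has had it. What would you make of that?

My best bet is a deconvolution artefact. A recombinant's barcode is mostly its parents' mutations, so uneven amplification of a parental mixture can make the software assign it a few percent, week after week. Next likeliest is a related lineage missing from your barcodes, or a local version of one parent that shares some of the other's mutations. Real local transmission or one prolonged shedder is also possible, since clinical sequencing could easily miss either.

I'd check in this order:

1. Look for mutations the recombinant has that neither parent does. Several at around 4–7% on different amplicons would be good evidence, while their absence at good depth argues strongly against it.
2. Check coverage at the distinguishing sites, update the barcodes, and rerun with and without the recombinant. If its share returns to the parents and the fit barely changes, you don't need it to explain the data. A better fit isn't proof, since one barcode per lineage misses variation within the parents. In that case, see whether it persists in WEPP, which fits individual genomes, using a current tree containing all three lineages.
3. If one amplicon spans the breakpoint with informative sites on both sides, look for reads carrying both parents' markers. PCR chimeras do this too, so compare with your other five sewersheds. Similar amounts of both reciprocal combinations suggest chimeras.

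If it survives those checks or remains ambiguous, re-extract a retained sample and sequence across the breakpoint, with a mixture of parental RNA as a chimera control. Meanwhile, report it as an unconfirmed signal. If confirmed, ask the health department to sequence more positives from that catchment.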